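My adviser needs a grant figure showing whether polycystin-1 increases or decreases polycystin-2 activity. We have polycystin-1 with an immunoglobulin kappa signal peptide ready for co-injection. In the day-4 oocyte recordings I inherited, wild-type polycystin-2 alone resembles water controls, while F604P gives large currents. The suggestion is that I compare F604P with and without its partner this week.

That comparison could give me the wrong sign. This polycystin-1 construct lowers inward F604P current but roughly doubles wild-type current. I need a wild-type baseline, and day 4 was too soon to see one.

I will inject 90 ng of wild-type mRNA, with and without polycystin-1, and clamp on day 7, since even that dose shows nothing at days 3–5. The timing rests on one lab's work, so before making the figure I will check that my baseline exceeds age-matched water controls and falls with dominant-negative D643K co-injected 1:1.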